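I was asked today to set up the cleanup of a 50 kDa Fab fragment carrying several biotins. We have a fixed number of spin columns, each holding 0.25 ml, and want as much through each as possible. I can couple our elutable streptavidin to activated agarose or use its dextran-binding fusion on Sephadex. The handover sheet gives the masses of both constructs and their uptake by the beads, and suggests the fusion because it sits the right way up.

Sitting the right way up tells me how well one tetramer works. With so little bed, I need tetramers per millilitre multiplied by Fabs per tetramer.

I will convert the uptake figures to nmol per ml of settled beads, counting the anchor in the fusion's mass. Suppose agarose carries 15 and saturated Sephadex only 5, which is plausible. With two usable sites and efficiencies of 0.5 and 0.75, I get 15 × 1.0 = 15 against 5 × 1.5 = 7.5 nmol of Fab per ml. The less efficient chemistry would hold double.

At 50 kDa, that is 0.75 against about 0.38 mg/ml. Taking 80% of a 0.25 ml bed allows 150 against 75 micrograms, and half saturating the Sephadex would halve its share again. The fusion would save me a purification, but time is not my constraint.

I favour agarose, although these assumptions are not established for Fabs or quick spins. I will overload both, at 30 minutes and at our real contact time, subtract flow-through and washes from input, and check what elutes.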